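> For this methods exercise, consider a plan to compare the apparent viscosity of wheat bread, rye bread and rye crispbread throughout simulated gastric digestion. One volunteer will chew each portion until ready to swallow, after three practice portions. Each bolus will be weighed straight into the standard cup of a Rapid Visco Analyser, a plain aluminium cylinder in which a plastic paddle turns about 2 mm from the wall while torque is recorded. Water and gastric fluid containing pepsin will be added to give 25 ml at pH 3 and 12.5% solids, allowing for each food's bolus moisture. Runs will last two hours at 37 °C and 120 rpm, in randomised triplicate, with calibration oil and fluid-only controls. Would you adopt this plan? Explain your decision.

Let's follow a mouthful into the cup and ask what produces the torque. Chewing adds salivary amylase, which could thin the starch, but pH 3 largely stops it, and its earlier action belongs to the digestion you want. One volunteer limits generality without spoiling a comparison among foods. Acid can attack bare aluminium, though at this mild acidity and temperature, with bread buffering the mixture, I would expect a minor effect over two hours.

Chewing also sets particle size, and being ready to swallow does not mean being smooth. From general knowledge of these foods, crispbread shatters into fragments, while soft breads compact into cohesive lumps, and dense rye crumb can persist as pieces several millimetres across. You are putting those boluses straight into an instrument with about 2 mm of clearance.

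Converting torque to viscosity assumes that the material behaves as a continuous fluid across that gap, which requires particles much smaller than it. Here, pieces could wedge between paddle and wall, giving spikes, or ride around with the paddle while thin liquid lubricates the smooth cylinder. What would actually break such a lump? It tears only if one part is pushed while another is held back. The paddle supplies the push, but a wet, smooth wall offers almost no grip, and thin fluid turning with the paddle exerts little drag. I therefore expect the bolus mostly to be carried around, breaking down late and giving readings that poorly represent the digest. Even crispbread may do this, since saliva binds its fragments for swallowing. Matching solids would not help, the oil and fluid controls would pass regardless, and triplicates could repeat the bias. A wider gap would ease wedging but let the lump travel more freely, while homogenising would destroy the structure that you used real chewing to obtain.

So I would not adopt the plan unchanged. Keep the standard paddle and give the bolus something stationary to break against, such as three evenly spaced vertical plastic ribs, about 1 mm thick, fixed to the wall with an acid-resistant adhesive. That leaves roughly 1 mm of clearance. Pilot each food once, stopping early to confirm that the paddle turns freely and no lump is riding on it. Brief spikes will probably mark fragments catching, so read viscosity from the baseline, and report it as comparative because the ribs alter the calibrated geometry.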